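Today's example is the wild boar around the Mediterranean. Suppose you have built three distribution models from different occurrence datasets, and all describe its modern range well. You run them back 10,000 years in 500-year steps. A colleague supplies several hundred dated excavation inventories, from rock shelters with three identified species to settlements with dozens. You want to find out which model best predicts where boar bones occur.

Sites with many identified species need not be a random sample of the map. They can lie disproportionately in places your model calls suitable, and that includes rich sites with no boar.

So think about what happens when you throw out poor sites to avoid false absences. You lose places where the model said no and was right, so specificity falls. You lose places where it said no and was wrong, so sensitivity rises. AUC can decline without one prediction changing. The evidence for this pattern is still slim, so you will check it yourselves.

First, lock each threshold using modern data, and put every fossil record into all the slices its dates overlap. Make sure no training range was drawn from those fossils.

Second, take the sites without boar and ask what share of rich and poor ones are predicted suitable. If the rich share is higher, filtering will reduce specificity. Do likewise for sites with boar, where a higher rich share means sensitivity will increase.

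Third, score the full set, then require two species, then three, up to five or ten. Stop when either class gets scarce, and report counts and prevalence throughout.

Call true positives a, false positives b, false negatives c and true negatives d. Sensitivity is a/(a+c) and specificity is d/(b+d). Add them and subtract one for the true skill statistic, TSS. Precision is a/(a+b), Sørensen is 2a/(2a+b+c), and F2 is 5a/(5a+b+4c). Those last three can grow simply because boar sites make up more of what remains.

Finally, and this is the purpose of filtering, compare models within each cutoff and see whether their order holds. Lean on sensitivity, F2 and Sørensen, since absences stay uncertain. Catch overprediction by inspecting modern fit, fossil TSS and AUC, and what you would score by predicting boar everywhere. A falling AUC alone condemns neither your model nor your filter.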